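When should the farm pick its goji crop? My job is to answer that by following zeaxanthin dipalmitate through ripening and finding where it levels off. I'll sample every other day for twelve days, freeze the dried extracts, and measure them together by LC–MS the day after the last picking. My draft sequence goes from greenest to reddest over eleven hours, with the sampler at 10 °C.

That draft could manufacture a plateau. At 10 °C, goji extracts lose something like a tenth of this ester's signal hourly, so my ripest fruit would be most underestimated and I might recommend picking too soon. I'll use 20 °C.

Each extract from 50 mg of fresh fruit will go into 300 µL of methyl tert-butyl ether and 600 µL of ethanol, in amber glass, alongside a tenfold dilution in the same mixture in case the detector saturates. I'll extract with butylated hydroxytoluene at 0.2% w/v in the initial ethanol:hexane, then 0.1% in hexane.

Can I count on this working? I can rely on 20 °C to avoid the cold loss, and on the whole combination for acceptable stability over about a day. The antioxidant's own contribution is less certain, as it only appears to help. Readings on consecutive days can also scatter by around a fifth, which could hide the last bit of ripening. So the entire series goes into one run at 20 °C.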